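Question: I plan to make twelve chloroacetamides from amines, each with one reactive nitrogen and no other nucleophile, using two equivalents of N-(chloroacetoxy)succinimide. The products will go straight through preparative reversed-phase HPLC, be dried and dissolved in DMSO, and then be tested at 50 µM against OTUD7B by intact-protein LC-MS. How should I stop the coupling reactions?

Best answer: Excess ester makes most people fear acylation at a second site, but your amines offer only one.

A better question is whether the stopping reagent will travel into the measurement, since material that accompanies a sample can suppress its detection. DNA extracts from sheep nasal swabs, for instance, can inhibit PCR so badly that diluting them reveals more infected animals.

In screens of crude products, the customary hydroxylamine quench stays in the well and can cost OTUD7B its MS signal, probably by destabilising it. That is why such screens need each protein tested first, and sensitive ones run unquenched. But the hydroxylamine has to reach the protein, and yours won't. It is tiny and very polar, so it leaves the column with the solvent front.

Couple for an hour, check conversion, quench with hydroxylamine as usual and purify promptly. The purified compounds can go directly into your assay.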